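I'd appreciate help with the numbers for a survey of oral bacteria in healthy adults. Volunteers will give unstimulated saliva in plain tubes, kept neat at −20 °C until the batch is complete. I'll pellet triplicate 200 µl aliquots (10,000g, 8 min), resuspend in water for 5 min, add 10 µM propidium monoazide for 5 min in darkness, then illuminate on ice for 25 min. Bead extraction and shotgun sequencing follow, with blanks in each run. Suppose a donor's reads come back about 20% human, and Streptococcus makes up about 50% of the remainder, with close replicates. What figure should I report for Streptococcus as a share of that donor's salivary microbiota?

My first thought is that the 50% already excludes human reads, so the question is whether the surviving bacterial DNA represents the saliva. Water lysis with propidium monoazide is designed around fresh material, where human cells burst and bacteria keep their membranes intact. The dye then disables whatever DNA it can reach, whoever it belongs to.

Do these bacteria still have intact membranes? They have been frozen neat at −20 °C, where slow ice formation and concentrated solutes injure cells, then thawed and put in water. I'd expect substantial, uneven damage, with Gram-negatives such as Prevotella, Neisseria, Haemophilus and Veillonella generally suffering more than streptococci. That would matter little for direct extraction, but here their DNA is washed away or blocked.

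Could it be large enough to matter? As an illustration, if Streptococcus were really 25% and survived three times as well as everything else, I'd read exactly 50%. A twofold advantage would give the same reading from 33%. Both are plausible after unprotected freezing. Close replicates merely share the damage, blanks cannot show losses, and 20% human reads only suggests that host depletion worked.

So I wouldn't report 50% as the donor's salivary share. It is probably an overestimate, possibly a large one, and no reliable correction can be derived from these data. I could only call it 50% of nonhuman reads after freezing and PMA treatment. For the real figure, I'd extract remaining whole saliva without pelleting or PMA and sequence more deeply. For new collections, I'd treat samples fresh, or freeze them in roughly 20% glycerol after checking that against fresh aliquots.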